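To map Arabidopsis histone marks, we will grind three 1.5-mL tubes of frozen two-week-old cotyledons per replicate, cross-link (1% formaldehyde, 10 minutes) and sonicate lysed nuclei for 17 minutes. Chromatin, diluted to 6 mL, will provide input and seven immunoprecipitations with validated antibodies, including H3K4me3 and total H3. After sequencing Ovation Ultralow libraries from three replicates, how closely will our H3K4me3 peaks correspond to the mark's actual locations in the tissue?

The first consideration is whether a seven-way split leaves enough chromatin, since scarce material gives duplicate-heavy libraries and patchy peaks. Three tubes of cotyledons plausibly hold roughly 0.5 to 2 g of tissue, containing millions of nuclei, many with endoreduplicated genomes. Even after substantial extraction losses, each immunoprecipitation should receive roughly tens to hundreds of nanograms of DNA, representing hundreds of thousands of genome copies or more. H3K4me3 is abundant and strongly localised, and the library kit is designed for nanogram inputs or somewhat less. Recovery would probably have to be at least tenfold worse before the main peaks suffered, and weak sites would disappear first.

The other concern is whether the controls share the sample's biases. Open promoters can shear and be recovered differently from compact chromatin, and amplification favours some sequences. Input and total H3 come from the same fixed, sonicated preparation, so they share its ploidy, fragmentation and mapping biases. Total H3 also undergoes immunoprecipitation and accounts for nucleosome occupancy. Cancellation is imperfect, particularly if libraries need different numbers of PCR cycles, but the residual error should be small beside the severalfold or greater enrichment of typical H3K4me3 peaks. It could alter marginal calls without creating the overall pattern.

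The peaks should therefore correspond closely to the mark's real locations, mainly over the first few nucleosomes downstream of the transcription start sites of active genes. Resolution will be roughly a few hundred base pairs, provided sonication gives the usual 200 to 500 base pair fragments. The map will be an average over the cotyledon's genome copies, so marks confined to rare cells may be missed. The plan is sound as it stands.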